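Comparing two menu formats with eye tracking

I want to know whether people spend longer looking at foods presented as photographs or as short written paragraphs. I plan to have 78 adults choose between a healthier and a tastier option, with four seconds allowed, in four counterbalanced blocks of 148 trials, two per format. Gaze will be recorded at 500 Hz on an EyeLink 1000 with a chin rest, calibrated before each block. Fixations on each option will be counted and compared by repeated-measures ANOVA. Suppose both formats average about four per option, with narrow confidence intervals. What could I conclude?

Your question concerns looking time, but your analysis counts fixations. Time spent on an option is the number of fixations multiplied by their mean duration, so equal counts imply equal time only if fixations last equally long in both formats.

That is unsafe to assume for text and photographs. Reading fixations typically last roughly 200 to 250 ms, while fixations on pictures tend to be longer, often around 250 to 350 ms. As an illustration, four fixations of 225 ms give 0.9 seconds per option, and four of 300 ms give 1.2 seconds. Photographs would then be viewed a third longer despite identical counts. Both totals fit within your four-second limit for two options, so the deadline does not force them to match. Counterbalancing and a large sample make the counts trustworthy, but cannot remove a difference in duration that comes with the format itself.

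You could therefore conclude that the formats attract a similar number of fixations in this task, provided the confidence interval for the within-person difference is also narrow. You could not conclude that people look at them for equally long.

The EyeLink already records the durations you need. Sum them within each option's area on each trial, and compare this dwell time between formats as your main outcome. Report fixation count, mean fixation duration and response time alongside it, to show where any difference comes from.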